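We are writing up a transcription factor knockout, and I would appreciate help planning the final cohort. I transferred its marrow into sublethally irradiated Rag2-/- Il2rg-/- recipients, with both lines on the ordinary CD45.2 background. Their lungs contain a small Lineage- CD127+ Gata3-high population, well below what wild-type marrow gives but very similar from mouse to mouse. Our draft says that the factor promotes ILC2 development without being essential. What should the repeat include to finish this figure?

Rag2-/- Il2rg-/- lungs can contain Lineage- CD127+ Gata3-high cells without ever receiving marrow. These immature host cells lack ST2 and CD25, but your current gate would accept them. They could make up your whole knockout population, in which case the factor might be essential after all. Agreement between mice does not help, since background can be just as steady.

This population is known only from descriptive flow cytometry of unirradiated lungs, and some labs do not detect it. Design the repeat to find out whether you have it.

1. Use congenic hosts or a donor reporter if you can get them. Mixing in CD45.1 competitor marrow will not help with origin, because knockout and host would still share CD45.2.

2. Prepare knockout recipients, wild-type recipients and hosts given no marrow. Condition all three alike, as irradiation cannot be assumed to clear the resident cells. One suitable schedule is two 200 cGy doses four hours apart, two million marrow cells the following day, and harvest at six weeks.

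3. Most importantly, add ST2 and CD25 and stain all groups together. Identify Lineage- CD127+ Gata3-high RORγt- cells, and count only those positive for both added markers. Before reading the knockout samples, confirm that this gate is nearly empty in untransplanted hosts and clearly occupied in wild-type recipients.

4. Plot absolute numbers beside frequencies, because reconstitution changes the denominator.

5. Check every recipient for donor B or T cells, so that a failed graft is not mistaken for a developmental defect.

Keep your draft's claim if ST2+ CD25+ cells in knockout recipients are reduced but clearly above background. If you find only Gata3-high cells without those markers, they may belong to the host, be stalled donor cells, or be donor cells that need your factor to express the markers. Describe that outcome as inconclusive until a donor label or genotyping of sorted cells shows where they came from.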